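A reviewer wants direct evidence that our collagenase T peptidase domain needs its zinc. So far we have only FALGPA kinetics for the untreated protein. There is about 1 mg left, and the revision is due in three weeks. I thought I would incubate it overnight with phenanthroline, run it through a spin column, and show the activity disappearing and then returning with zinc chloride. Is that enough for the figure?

This domain recovers from EDTA when given zinc and calcium together, whereas activity lost to overnight phenanthroline stays lost even with both. Therefore, use 10 mM EDTA overnight at 4 °C. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, then compare no metal, 10 µM ZnCl₂, 10 mM CaCl₂ and both, normalizing to mock-treated enzyme given both. Your figure should show a roughly fourfold rise from a clearly nonzero baseline. Experience varies among laboratories, so try both chelators on small aliquots first.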